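A hasty reader would conclude that TDP43 must form droplets to splice RNA, because replacing every aromatic residue in this protein's disordered segments damages both activities. However, two tryptophans support splicing independently. Change only the phenylalanines, and droplets disappear while splicing largely survives.

The energy sensor AMPK invites a similar mistake. Made in bacteria with one cysteine replaced, it can seem unable to respond to drugs. It is actually missing a phosphate that stabilises their binding pocket. Oxidation of that cysteine may normally prompt the enzyme to add it.

In both, collateral damage is mistaken for evidence about something else.

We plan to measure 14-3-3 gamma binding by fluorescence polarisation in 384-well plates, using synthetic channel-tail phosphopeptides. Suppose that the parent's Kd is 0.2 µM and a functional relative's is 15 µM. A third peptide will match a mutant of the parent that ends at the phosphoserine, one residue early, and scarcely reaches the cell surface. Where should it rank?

Ranking by cellular performance assumes that the edit harmed only binding, whereas a shared part can fail in several roles and magnify the apparent loss. Like TDP43's aromatics, this residue has a second job. As with AMPK, the overlooked loss is a phosphate, which here the peptide chemist puts back. Ranking the mutant last would undersell it.

Expect second place. This apparent knockout weakens the phosphorylated tail only about 3- to 23-fold, so scaling from the parent predicts 0.6 to 5 µM, tighter than the working relative. Concentrate titration points there. Measure the phosphorylation defect separately in a short kinase reaction, since a long one can conceal the roughly threefold drop.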